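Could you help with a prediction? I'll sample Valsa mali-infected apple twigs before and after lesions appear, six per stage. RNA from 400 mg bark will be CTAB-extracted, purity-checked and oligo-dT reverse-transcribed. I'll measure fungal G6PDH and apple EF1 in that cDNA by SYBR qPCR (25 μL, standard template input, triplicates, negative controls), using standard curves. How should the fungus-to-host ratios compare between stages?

The detail that stands out is how unequal the two templates will be. Before lesions appear, nearly all the cDNA will come from apple, so it is reasonable to ask whether that background could delay amplification of fungal G6PDH and exaggerate the difference between stages.

To do so, it would have to tie up a substantial share of the primers, polymerase or dye. A standard input amounts to roughly tens of nanograms of RNA equivalent in 25 μL, well below the loads at which background nucleic acid usually interferes. With SYBR detection, the two targets are also amplified in separate wells, so apple EF1 product does not accumulate and consume reagents in the fungal reaction. Finding a scarce transcript among abundant unrelated cDNA is the normal job of qPCR. Even a shift of a few tenths of a cycle would change the estimate by only about 20–30%, whereas a tenfold change in fungal abundance moves it by about 3.3 cycles.

You should therefore see a clearly higher fungal G6PDH to apple EF1 ratio after lesions appear. Early samples should give low ratios and late fungal threshold cycles. As hyphae spread through the bark and host cells die, the fungal share of the RNA will rise, plausibly by tenfold or more as a rough estimate. Convert each target using its standard curve, average the triplicates, and compare log ratios with six twigs per stage.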